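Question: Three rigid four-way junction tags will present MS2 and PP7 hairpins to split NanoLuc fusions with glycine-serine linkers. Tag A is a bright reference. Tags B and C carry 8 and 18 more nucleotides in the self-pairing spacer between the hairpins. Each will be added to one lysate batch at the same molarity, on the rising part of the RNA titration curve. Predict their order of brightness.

Model answer: Surplus RNA can dim a split reporter by dividing its halves among different molecules, but these equal doses lie below that range. What distinguishes the tags is the length of a stiff, twisted segment between two docking sites. Separation rises steadily along such a segment, whereas alignment cycles, so the nearer site needn't be the more accessible one.

Multiplying nucleotides by 33 degrees would put B at about 265 degrees, approaching alignment, and C at about 595, further out of line and more distant. That wrongly ranks B above C. The twist belongs to a base pair, and these spacers must provide both members of each pair. B thus gains about four pairs and 130 degrees, and C about nine pairs and 295 degrees.

The expected order is A, then C, then B. Allowing for junction geometry, B behaves as a half turn and should lie near background, probably because the enzyme halves point away from each other. The glycine-serine linkers don't make up for this. C behaves as a full turn and should recover clearly, although its extra 2.5 nm or so should leave it dimmer than A.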